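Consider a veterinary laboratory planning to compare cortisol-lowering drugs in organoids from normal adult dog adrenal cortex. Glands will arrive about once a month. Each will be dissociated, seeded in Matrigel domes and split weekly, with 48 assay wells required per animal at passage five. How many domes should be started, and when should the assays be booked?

Both answers depend on sustained multiplication by mature cells that have been separated and encased. Dome schedules come from tissues whose stem cells continually found new organoids. If cells divide only a few times and form tissue by associating, encasement probably works against them, and each passage may subtract material.

Adult human adrenocortical cells grow adherently in Matrigel and are largely lost when passaged. In matrix-free suspension they self-assemble and expand, though only until about passage three, a limit known from observation. Dog cells may differ in both respects, but there is reason to suspect that this timetable overestimates the supply.

The first gland should therefore test suspension before anything is booked. Prepare low-adhesion 24-well plates with 1.6% Pluronic F-127 for two hours and two PBS washes. Seed about 30,000 cells per well without matrix, alongside matched domes, and feed every three days, preserving the aggregates. At each passage, calculate cells recovered over cells seeded. If floating cultures do better and respond to ACTH, adopt them, provisionally book assays by passage three, and divide the required cell number by the cumulative expansion to find how many cells to start.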